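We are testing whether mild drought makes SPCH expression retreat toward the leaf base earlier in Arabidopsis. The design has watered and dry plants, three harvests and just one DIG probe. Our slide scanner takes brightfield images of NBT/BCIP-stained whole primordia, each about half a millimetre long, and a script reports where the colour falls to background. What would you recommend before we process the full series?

Move the boundary measurement to tyramide fluorescence on a confocal. Your script finds where visible precipitate ends, yet solitary expressing cells may lie beyond it, unstained. If drought merely makes them sparser, you could report a retreat that never happened. Changing the threshold cannot recover signal that failed to develop.

Process watered and dry samples together. Following hybridization and stringent washing, quench with peroxide and block. Bind mouse anti-DIG and then a goat anti-mouse peroxidase conjugate, washing off each. React with Alexa Fluor 488 tyramide under conditions that leave a sense probe dark, and hold those conditions constant.

Give the tissue two days in ClearSee containing 1% Calcofluor White, then collect stacks covering its full length. Have your script record epidermal cells enclosing clusters of dots. Express their distances from the base as fractions of primordium length, and compare treatments at equal lengths.

This shortfall of colour staining is thinly documented and does not appear in every species. Split your first harvest between the two methods to see what your scanner captures.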